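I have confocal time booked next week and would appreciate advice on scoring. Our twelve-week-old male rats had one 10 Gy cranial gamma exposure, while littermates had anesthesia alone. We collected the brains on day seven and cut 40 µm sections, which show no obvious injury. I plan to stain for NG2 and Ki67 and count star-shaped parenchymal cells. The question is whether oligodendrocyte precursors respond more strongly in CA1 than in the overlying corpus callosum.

Your panel needs Iba1 as a third marker in both groups. Under these conditions, anticipate around an eightfold jump in dividing microglia, which can be NG2+ and branched despite the absence of injury. They could distort your regional comparison, probably most in CA1, where dividing precursors are normally about a tenth as dense.

Acquire stacks at roughly 0.5 µm intervals and judge only labeling that encloses each Ki67+ nucleus. Record Iba1+ cells as microglia or macrophages, however precursor-like they appear. Keep nonvascular NG2+/Iba1− cells as presumptive precursors, using adjacent NG2/Iba1/PDGFRα sections to confirm that almost all carry PDGFRα.

The amount of overlap is not well established, so work out c, the proportion of NG2+/Ki67+ cells positive for Iba1, for each region and treatment. Multiplying the pooled fold change by (1 − c_exposed)/(1 − c_control) gives the precursor response to compare between regions. Present both dividing cell types per cubic millimeter, and limit your conclusion to proliferation, since these counts cannot demonstrate net growth or differentiation.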